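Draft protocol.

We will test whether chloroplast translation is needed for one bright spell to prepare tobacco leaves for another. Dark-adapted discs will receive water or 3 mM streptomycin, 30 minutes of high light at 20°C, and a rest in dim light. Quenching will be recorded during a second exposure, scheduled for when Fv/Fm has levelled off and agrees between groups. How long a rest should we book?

Comments. You will credit a difference to an inhibitor's known target, but another process feeds your readout. If the inhibitor affects that too, the two contributions become inseparable. Neuroscientists meet this with S0859, a bicarbonate transport inhibitor that also blocks GABA-A receptors, so altered firing needn't reflect transport.

Your second contributor is leftover zeaxanthin, which speeds the onset of quenching. Treated discs may start with more and look better prepared, hiding a real requirement for translation.

Streptomycin slows zeaxanthin epoxidation even after mild exposure, when Fv/Fm shows no difference. That the epoxidase is nuclear-encoded doesn't prevent this. The effect seems indirect and may stem from interrupted photosystem II repair. Set the interval from pigments instead.

1. Pilot both treatments, resting discs at 10–20 µmol photons m⁻² s⁻¹.
2. Freeze samples for HPLC before and after the first exposure, then through at least four hours.
3. Compare de-epoxidation states, allowing for a gap of roughly ten percentage points at four hours.
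4. Book a rest at which they agree. If none does, report that differences in quenching could reflect retained zeaxanthin.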